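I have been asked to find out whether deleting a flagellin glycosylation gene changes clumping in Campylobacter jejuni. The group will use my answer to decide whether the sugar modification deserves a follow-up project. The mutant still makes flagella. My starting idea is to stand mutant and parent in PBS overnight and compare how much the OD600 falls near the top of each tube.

A match in PBS could wrongly end this project. The partly impaired cjridA mutant reproducibly settles less than its parent at 24 hours in Mueller-Hinton (MH) broth with 0.002% Tween-20, yet PBS, plain MH and 48-hour readings seem to miss that, if only anecdotally. I can't assume my mutant behaves likewise. I'll default to that Tween-20 broth at 24 hours, with parent and aflagellate controls, and compare all three media in separate tubes at 2, 6, 24 and 48 hours. If nothing separates mutant from parent, I'll check motility and microscopy before advising the group.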